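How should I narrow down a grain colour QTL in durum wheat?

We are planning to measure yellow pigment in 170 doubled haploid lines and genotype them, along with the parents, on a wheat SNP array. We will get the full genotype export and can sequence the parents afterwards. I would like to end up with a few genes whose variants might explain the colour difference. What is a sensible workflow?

Most people would drop poorly called SNPs, map the rest and compare parental alleles under the peak. That assumes both parents carry the segment. In doubled haploid oilseed rape, one C05 segment is known to be replaced by duplicated A05 sequence while an array SNP assigned to it still segregates 1:1. This is not established for durum, but its related A and B subgenomes make a check sensible.

Before dropping anything, sort markers by physical position. Look near the peak for a run that fails in one parent and about half the lines. Call each line present or absent for the whole run, even if a few markers inside work, and compare pigment between the groups.

If there is a run, map roughly tenfold long reads from that parent onto an assembly of the intact one, excluding secondary alignments. Regional depth over the chromosome mean should approach zero for a replaced segment and two for its homoeologue. Confirm by sequencing both junctions.

With normal neighbouring calls and normal depths in both parents, compare alleles. With a replacement, shortlist genes from both the missing and the duplicated segment.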